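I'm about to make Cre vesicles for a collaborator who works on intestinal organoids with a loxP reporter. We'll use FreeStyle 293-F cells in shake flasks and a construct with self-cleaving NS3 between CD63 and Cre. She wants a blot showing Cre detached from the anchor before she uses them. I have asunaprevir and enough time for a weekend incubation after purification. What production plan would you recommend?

Grow the cells without asunaprevir and give the purified vesicles no warm incubation. The inhibitor leaves nearly all their Cre anchored, whereas omitting it yields cleaved Cre plus residual fusion. A weekend at 22 or 37°C will not appreciably improve either batch.

Transfect serum-free, collect at 48 hours, and keep differential centrifugation, iodixanol flotation and the PBS wash at 4°C. Blot for Cre near 38 kDa, with a small 3 µM asunaprevir culture marking the fusion near 100 kDa.

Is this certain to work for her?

No. You can expect the cleaved band, but it doesn't prove Cre is free inside intact vesicles, and delivery from NS3 vesicles is not established. The C1A/S155D DnaB mini-intein gives more cleaved Cre, and its vesicles activate cultured reporter cells, though only with chloroquine. About 50 µM works there, so she would need to check both toxicity and delivery in organoids.

Send her drug-free, unwarmed vesicles stored at −80°C, and move to the intein if the cleaved band is weak.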